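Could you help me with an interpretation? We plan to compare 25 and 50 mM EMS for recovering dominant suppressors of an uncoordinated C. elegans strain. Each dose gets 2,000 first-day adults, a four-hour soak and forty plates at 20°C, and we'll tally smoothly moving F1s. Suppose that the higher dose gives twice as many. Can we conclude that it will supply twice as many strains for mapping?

Your tally uses an individual's phenotype to stand for what it can bequeath, with the mutagen applied shortly before that individual is conceived. DNA damage becomes a sequence change after an unpredictable number of divisions. When the parent has too few left, the change can happen in one branch of the embryo and never reach its reproductive cells.

This is probably why, with adult parents, most F1s that look suppressed give no suppressed offspring. Both of your counts would overstate the number of strains, and you can't assume that they would do so equally. You might choose a dose on the strength of animals that leave you nothing to map.

For a dominant F1 screen, give both doses to young larvae instead. Aim for L2: feed starved, synchronised L1s for roughly 16–24 hours at 20°C, longer if the strain is slow, and look for worms about a third of adult length. A pale vulval crescent means that they have reached L4, which is later than ideal. Early treatment does produce mutant siblings, but the clusters are much smaller than you'd expect, usually five or fewer. Keep your forty plates, single several candidates from each positive one, and check their F2s. Credit each plate with one line at most, and choose the dose that gives more independent heritable lines per treated parent.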